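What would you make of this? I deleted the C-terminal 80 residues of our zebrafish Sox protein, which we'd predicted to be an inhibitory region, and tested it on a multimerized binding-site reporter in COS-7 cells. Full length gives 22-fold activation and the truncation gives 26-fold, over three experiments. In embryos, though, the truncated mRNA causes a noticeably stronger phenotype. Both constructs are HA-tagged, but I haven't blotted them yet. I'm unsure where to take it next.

My best bet is that the reporter is near its ceiling, which lets the weaker activator catch up and can hide a real difference even by 24 hours. Multimerized sites are easy to saturate, especially in COS-7 cells, which amplify plasmids carrying an SV40 origin. I wouldn't read 22-fold versus 26-fold as a real difference, but it doesn't rule out an inhibitory region.

I'd take it in this order:

1. Blot for HA in both cells and injected embryos. If the truncation is scarcer in COS-7, it may be more active per molecule. If it accumulates in embryos, greater stability could explain the phenotype. Dechorionate and deyolk the embryos first for clean lanes.

2. Titrate both plasmids in the same week. Try 1, 3, 10, 30 and 100 ng per well of a 24-well plate, topped up with empty vector, and read at 24 hours. Read a second 100 ng set at about 9 hours, with its own empty vector control. The window varies with cells and reporter, so move later if signals are near baseline. Higher activity from the truncation early or at low doses would support your prediction, provided HA levels match under those conditions.

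3. Repeat the injections as a dose series. Make both mRNAs side by side with identical UTRs, check them on a gel and score blind, since differences in capping or integrity can change potency. If extra full-length mRNA reproduces the truncation phenotype, the difference is probably one of degree.

4. If the reporter curves overlap at matched expression even below the plateau, change the context. Sox proteins depend on partners and corepressors that COS-7 may lack, and a multimer can bypass that dependence. Try a natural target enhancer with the relevant partner, or measure two or three known targets by qPCR in early injected embryos.

Check, too, whether the phenotype resembles gain or loss of this gene's function. A truncation that still binds DNA but has lost a partner interaction could interfere with the endogenous protein, so a stronger phenotype needn't mean a stronger activator.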